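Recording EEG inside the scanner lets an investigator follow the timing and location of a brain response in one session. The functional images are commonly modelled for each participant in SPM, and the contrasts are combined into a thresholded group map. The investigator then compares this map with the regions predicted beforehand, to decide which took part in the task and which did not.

A blank region may never have been tested. EEG hardware can dim cortex below SPM's default cutoff, 80% of global mean intensity, and a voxel lost in one participant is lost to the group. Before interpreting any absence, overlay the individual and group masks on the anatomy and examine each mean functional image for dark patches. Where excluded cortex retains signal, restore it, for example by lowering the intensity cutoff and supplying an explicit brain mask. Refit and verify coverage. Report cortex without usable signal as not assessable.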